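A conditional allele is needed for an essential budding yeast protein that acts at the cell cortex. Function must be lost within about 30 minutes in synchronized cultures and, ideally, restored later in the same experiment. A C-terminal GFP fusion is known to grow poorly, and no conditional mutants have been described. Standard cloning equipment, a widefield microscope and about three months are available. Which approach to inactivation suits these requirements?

An N-terminal auxin-inducible degron is the best first choice, since depletion often takes 15 to 30 minutes and the apparently sensitive C terminus stays untouched. Use AID2, with OsTIR1(F74G) and 5-Ph-IAA, to minimize basal degradation.

Insert mini-AID, a small epitope and a flexible linker after the start codon, keeping the native promoter. Build this in a diploid and dissect to check that the tag is tolerated. Add 1 µM 5-Ph-IAA and blot at 0, 15, 30 and 60 minutes, with a control lacking TIR1. For synchronized experiments, add ligand 30 minutes before release from alpha factor, and confirm the phenotype microscopically.

Recovery is the weak point, because it requires resynthesis and can take hours. Test filter washout early, using the lowest effective dose.

If rapid restoration proves essential, or neither end tolerates a tag, a temperature-sensitive allele is better. Error-prone PCR and plasmid shuffling take roughly six to eight weeks, and candidates need testing for speed and reversibility. Screen at both 35°C and 37°C, since alleles of a lipid-binding cortical protein can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2. Anchor-away is less attractive because it reverses poorly and may not dislodge a stably bound cortical protein.

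Allow a month for the degron, and build the shuffle strain alongside it so that the fallback still fits within three months.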